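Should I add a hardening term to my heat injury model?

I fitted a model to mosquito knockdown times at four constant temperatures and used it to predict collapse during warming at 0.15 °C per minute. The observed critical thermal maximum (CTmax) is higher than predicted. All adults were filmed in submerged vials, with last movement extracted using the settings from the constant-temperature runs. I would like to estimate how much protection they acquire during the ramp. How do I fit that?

Check the endpoints first, because scoring alone could produce this gap. Identical settings do not guarantee identical bias. Under constant heat, a noise threshold can miss weak twitches and shorten knockdown times, which lowers your predicted CTmax. On a ramp, that threshold can admit bubbles or flicker after coma, which raises your observed CTmax. Both errors would look like hardening.

The reversal has only a narrow evidence base, and artifacts in warming water are its probable, unconfirmed cause. You will need to establish the sign in each assay yourself.

1. Measure noise separately for the holds and the ramp, using dead mosquitoes of the same species for the full duration. Look for noise that climbs as the water warms.
2. Total control and live activity in roughly 15-second bins. Subtract the appropriate control maximum, turn negatives into zeros, and extract the last positive bin again.
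3. Graph ramp activity against measured temperature. Where an endpoint sits well beyond the peak and collapse, replay the clip. Multiply any delay by the ramp rate: a bubble 12 minutes after coma would masquerade as 1.8 °C of protection. Check tight clusters too, as they can reflect shared artifacts or the recording ending.
4. Manually score a subset at every constant temperature and from every ramp treatment. Compute automated minus manual values and test for method effects and method-by-treatment interactions. This matters most for your model. Keep the assay types apart, since pooling early and late errors could conceal both.
5. Extract the last midline crossing as a second endpoint. Use one definition for human and computer, such as the body centre passing the line, and report the number that never cross.
6. Compare total distance among treatments for effects that last movement overlooks.

Then refit using validated endpoints. If the gap persists, hardening becomes worth testing. Without validation, report that the ramp values may be overestimates and leave the gap uninterpreted.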